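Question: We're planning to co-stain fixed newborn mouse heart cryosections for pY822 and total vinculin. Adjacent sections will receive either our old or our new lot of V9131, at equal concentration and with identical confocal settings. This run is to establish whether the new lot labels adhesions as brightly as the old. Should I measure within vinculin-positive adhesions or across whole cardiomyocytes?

Best answer: Selecting regions with one antibody leaves out any form it can't recognise, which matters whenever the conclusion concerns those forms or the total. It is how a single-gene PCR screen loses Listeria isolates that belong to a clone but lack its marker. In developing heart, V9131 misses the mainly cytoplasmic pY822 puncta, possibly for conformational reasons, so its mask would spoil a measurement of phosphorylation.

Those puncta will presumably go unlabelled in your sections too. But you are comparing two lots' brightness at adhesions, and an unseen cytoplasmic pool cannot change that answer. Measure within the adhesions. Outline them by the same rule in matched regions, subtract local background, and compare mean V9131 intensity between each pair of adjacent sections.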